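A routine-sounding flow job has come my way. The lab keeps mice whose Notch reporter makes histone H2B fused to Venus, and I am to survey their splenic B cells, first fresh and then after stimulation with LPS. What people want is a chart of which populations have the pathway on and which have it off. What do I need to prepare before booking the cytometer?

Ordinarily I would set a threshold on a reporter-negative mouse and label everything beneath it "off", but that would write off cells rich in a Notch target. About half of marginal zone B cells in these reporter mice are dim while their Hes1 is high. Nor can I put all dimness down to proliferation. The histone fusion roughly halves per division without fresh synthesis, yet in LPS, cells further toward the plasma cell state are more often dim than equally divided neighbors.

For the fresh samples, then, I will gate marginal zone cells as CD21-high and CD23-low. One overall median would blur two populations, so I want the Venus-low percentage and the median of the bright peak as separate numbers.

Both fractions need a Hes1 stain. That means 10 minutes in 2% paraformaldehyde at room temperature, 10 minutes in ice-cold 100% methanol, and 1 hour of staining at room temperature. I will call the result target expression, because other pathways feed into Hes1 and it cannot prove that Notch is firing at that moment.

For the cultures, the division dye has to go on before anything divides. I will deplete CD43-positive cells, label the remaining B cells with a far-red dye, and seed flat-bottom 96-well plates at 5 × 10^5 cells per well. The medium is supplemented RPMI-1640 with 10% FCS and 50 µg/ml LPS. At harvest I will stain for viability, B220 and CD138, keeping an aliquot for Hes1.

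Then I will take one dye peak at a time and compare the Venus-low percentage across CD138 levels. I expect it to rise with CD138. This makes the association visible, though it gives me no corrected Venus value. The cause might be protein removal, halted production or preferential differentiation of dim founders, and the comparison is useful under all three.

I will order the dye and the CD138 and Hes1 antibodies today. The chart will show cultured cells by division and stage, with Hes1 beside Venus, and I will reserve "off" for populations low in both.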